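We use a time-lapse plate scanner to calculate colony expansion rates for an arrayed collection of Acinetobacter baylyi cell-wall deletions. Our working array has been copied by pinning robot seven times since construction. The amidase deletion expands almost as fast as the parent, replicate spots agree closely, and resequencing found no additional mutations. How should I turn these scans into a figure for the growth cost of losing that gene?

Scan freshly isolated mutants before assigning that cost. Every pinning is a passage, and an amidase mutant can recover much of its growth in about five passages while its genome still looks clean. Your replicate spots share one history, so their agreement cannot exclude this.

Remake several independent deletions and freeze them at once. Pick by hand, since the robot may miss tiny or sticky colonies. Record growth, texture and chain lengths straight away.

Next, pin these isolates and the parent through as many transfers as the working array has had, counting construction, and freeze intermediates. Revive early and late stocks with minimal regrowth and scan them on the same plates. Divide each mutant's expansion rate by that of the equally passaged parent. Check gentle wet mounts too, because a scanner cannot see long chains disappear.

If the ratio rises, report both values with their transfer counts and base the cost on the earliest. If it holds, your existing scans are usable. Such recovery is documented only qualitatively in one species, so no correction factor can replace this comparison.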